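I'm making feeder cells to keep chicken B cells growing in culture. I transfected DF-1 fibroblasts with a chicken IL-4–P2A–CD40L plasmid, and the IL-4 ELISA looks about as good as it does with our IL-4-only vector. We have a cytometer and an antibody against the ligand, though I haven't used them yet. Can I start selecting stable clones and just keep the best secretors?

Your ELISA signal arises when ribosomes translate IL-4 and its signal peptide directs it into the secretory pathway. That can succeed whatever happens to the CD40L translated afterward. CD40L is a type II membrane protein, and following a secreted partner can leave such a protein almost absent from the surface. Even your best secretors could make poor feeders.

Before selecting clones, make CD40L–P2A–IL-4 your lead candidate. Use the whole ligand, anchor included, with no extra leader and no stop codon. IL-4 retains its leader and ends the frame. Tolerate the P2A residues on the ligand's outer end, because getting it displayed takes priority.

I am extrapolating from mouse 4-1BBL and IL-12 with T2A, so test both arrangements against a two-plasmid mixture, using the same total DNA. After two days, stain live cells for CD40L and repeat the ELISA. Eliminate any version missing either protein, then try what remains on B cells. If growth is poor despite good expression, use a western blot to look for unseparated fusion protein.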